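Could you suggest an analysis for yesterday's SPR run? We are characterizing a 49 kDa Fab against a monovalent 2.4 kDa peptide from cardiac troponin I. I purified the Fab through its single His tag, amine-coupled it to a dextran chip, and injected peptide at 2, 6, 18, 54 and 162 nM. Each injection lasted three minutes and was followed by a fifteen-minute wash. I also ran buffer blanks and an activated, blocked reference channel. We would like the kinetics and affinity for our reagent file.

Ordinary double referencing and a global 1:1 fit suit this experiment. I would plan differently if the Fab were held on an anti-His chip by its lone tag. In that arrangement, peptide binding can appear to shed Fab in a way that blanks miss, which calls for shortened association windows and a separate dissociation fit with a free offset. You used the tag only for purification, and amine coupling holds the Fab covalently, so that route of loss is closed.

1. Subtract the blocked channel from every cycle, and then subtract the buffer blanks.
2. Fit the five curves together, sharing ka, kd and Rmax. Include the full three minutes of association, and have dissociation decay toward zero.
3. Obtain KD by dividing kd by ka.
4. Make the routine checks. Residuals should show no pattern, Rmax should be plausible for the amount of Fab coupled, and the wash should show enough decay to define kd.
5. Record in the reagent file that the constants describe an amine-coupled Fab. If your final assay uses whole IgG, measure that format too.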